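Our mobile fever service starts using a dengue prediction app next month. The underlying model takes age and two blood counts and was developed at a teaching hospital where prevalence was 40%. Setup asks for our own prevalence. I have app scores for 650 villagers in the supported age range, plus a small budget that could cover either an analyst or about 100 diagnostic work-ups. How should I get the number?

Spend the money on diagnoses. An analyst could infer prevalence by iterating on the scores or inverting a confusion matrix, but both can inflate modest village–hospital differences into large errors. Even the mean score, sometimes less biased, is only a placeholder.

Work up the next 100 eligible patients, including low scorers, and enter the fraction confirmed, π. Expect uncertainty of about ten percentage points either way, and see whether referrals change across that range. The app should multiply each patient's odds by [π/(1 − π)]/(0.40/0.60). Compare its risks with confirmed outcomes, and remeasure next season.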